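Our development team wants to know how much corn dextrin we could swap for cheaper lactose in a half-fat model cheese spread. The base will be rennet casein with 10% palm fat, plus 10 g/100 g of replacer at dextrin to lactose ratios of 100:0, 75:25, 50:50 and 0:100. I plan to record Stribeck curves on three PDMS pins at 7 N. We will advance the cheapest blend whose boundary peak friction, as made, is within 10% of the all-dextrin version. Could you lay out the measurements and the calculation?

Apply your tolerance to the first sweeps of fresh aliquots. In lactose-containing spreads of this type, the boundary peak is lower and narrower by the second sweep, whereas spreads with dextrin as the sole replacer change less. Differences among the blends shrink after rubbing. If you discard the first sweep or pool all three, you could approve a blend that misses your target in its intact state.

1. Check for running-in with the all-lactose spread. Run three sweeps, clean the surfaces, and load a fresh aliquot on the same pins. The high first peak should return. If it does not, condition the pins and retest before comparing blends.

2. Measure several fresh 1 g aliquots of every blend, for example five. Clean the surfaces before each one and record three sweeps, with no preliminary sweep on that aliquot. Keep the temperature and speed programme constant.

3. Average each sweep number separately across aliquots, giving three curves per blend. Retain any first-sweep dip at 0.3–0.5 mm/s. Even 7.5% dextrin with 2.5% lactose shows it, so do not assume that your 75:25 blend behaves like the all-dextrin one.

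4. Read the boundary peak from each aliquot's first sweep. Call the mean for a candidate B and the mean for the all-dextrin spread R. Calculate the percentage difference as 100 × (B − R)/R, and obtain a confidence interval from the variation between aliquots.

5. Pass a blend when that interval lies within −10% to +10%. Measure more aliquots if the result is borderline.

6. Report second and third sweeps in their own table as the friction of sheared spread. Dextrin may protect fat droplets against coalescence, but that is unproven, so do not present small changes as a stability score.

Advance the cheapest blend that passes on first sweeps, and keep the all-dextrin recipe if none does.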